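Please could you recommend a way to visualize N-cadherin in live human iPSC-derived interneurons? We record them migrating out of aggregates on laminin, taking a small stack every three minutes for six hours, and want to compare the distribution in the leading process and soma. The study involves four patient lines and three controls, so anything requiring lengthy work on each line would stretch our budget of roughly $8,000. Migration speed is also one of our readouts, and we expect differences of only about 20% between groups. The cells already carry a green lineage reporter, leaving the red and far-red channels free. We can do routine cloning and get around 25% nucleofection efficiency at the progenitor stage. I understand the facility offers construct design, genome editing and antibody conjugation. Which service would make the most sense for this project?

I'd choose antibody conjugation, using a far-red Fab against the extracellular domain of human N-cadherin. One reagent labels native surface protein in all seven lines, whereas overexpression could easily shift speed by your expected 20%.

Choose a non-blocking monoclonal that stains live cells (8C11 is a candidate, but avoid the blocker GC-4). Ask for Fab preparation, since whole IgG can cluster cadherin, and one or two Alexa Fluor 647 dyes per molecule. This should fit your budget, but get a quote.

Pilot 1 to 5 µg/mL for 20 to 30 minutes in one control line, then wash. Compare speed with unlabeled cells, and distribution with fixed staining at zero and six hours, because internalized Fab can inflate the soma signal. If labeling fades, leave a low concentration in the medium. Measure process-to-soma ratios, ideally normalized to a red membrane dye, and take your main speed data from unlabeled sister wells across about three differentiations per line.

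If the Fab is too dim, nucleofect weakly expressed N-cadherin with a C-terminal HaloTag, add a far-red ligand, and use dim cells for localization only. If that slows migration, delete extracellular repeats EC2 to EC4 and replace the cytoplasmic tail with the tag, so the reporter pairs passively with native cadherin. Make both changes, since a non-adhesive version with its tail can act as a dominant negative. This design may not carry over to human interneurons, so repeat the speed and staining checks. An endogenous knock-in is worthwhile for validating one line, but editing all seven would probably exceed your budget.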